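To find compounds that puncture bacteria, microbiologists mix culture fluids with fluorescent sensor cells and compare two spectral peaks. Fluids rich in acid and lactate can abolish both peaks, even in well-buffered mixtures. The mechanism is unknown, and the resulting ratio is meaningless.

An enzymatic assay for oxidised glutathione fails less visibly. Blood samples extracted with ethyl acetate give plausible but low values against unextracted standards, probably because residual solvent impairs the enzyme. Both methods assume, wrongly, that the liquid surrounding the target makes no difference.

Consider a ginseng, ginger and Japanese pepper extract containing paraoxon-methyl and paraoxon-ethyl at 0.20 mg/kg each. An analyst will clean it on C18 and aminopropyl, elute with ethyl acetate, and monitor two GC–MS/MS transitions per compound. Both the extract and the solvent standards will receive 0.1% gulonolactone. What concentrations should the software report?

The surrounding liquid again differs between unknown and standard, so any response it quenches will be counted as missing analyte. Herbal constituents correspond to the lactate or residual solvent, and a shared additive need not cancel their influence. The analyst risks underreporting a residue.

Which residue cannot be deduced from chemical family. On limited evidence, expect paraoxon-ethyl slightly low, but paraoxon-methyl near 0.10 mg/kg. Like fenchlorphos oxon, it can be halved where enhancement would be expected, possibly by the matrix acting with the very protectant that improves other pesticides.

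Compare triplicate post-cleanup spikes with solvent standards, with and without gulonolactone. Move suppressed compounds to protectant-free injection or matrix-matched calibration, and report them only after an independent spike at the limit recovers 70–120%.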